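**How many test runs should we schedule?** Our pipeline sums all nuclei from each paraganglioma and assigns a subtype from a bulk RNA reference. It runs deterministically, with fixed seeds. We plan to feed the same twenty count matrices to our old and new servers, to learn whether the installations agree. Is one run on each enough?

**Best answer:** Run-to-run randomness would be the usual objection, but your pipeline is deterministic.

You are, however, letting recovered pieces represent an intact whole, and uneven recovery can change the mixture. That is probably why normal nuclei sometimes draw a tumor away from its bulk subtype. For biological calls, one therefore sums only neoplastic nuclei and, since labs report mixed results, checks against matched bulk.

To mislead you, though, that shift would have to differ between the things being compared. Both servers receive identical counts, so a misplaced tumor should be misplaced identically on each.

Keep the all-nuclei sums and schedule one run per server. Compare the normalized values, coordinates and labels, allowing for numerical rounding, and accept the new installation if they match.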